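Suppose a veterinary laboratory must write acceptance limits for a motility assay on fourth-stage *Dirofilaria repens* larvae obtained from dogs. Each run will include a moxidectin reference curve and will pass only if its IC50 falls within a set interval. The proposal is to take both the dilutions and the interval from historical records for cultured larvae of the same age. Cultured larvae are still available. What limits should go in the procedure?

Each point on the curve reflects dose relative to those particular larvae's IC50. For a simple curve of unit slope, the immotile fraction at concentration C is C/(C + IC50).

Let M be the cultured IC50 and R × M the dog-derived one. At C = M, the fraction becomes 1/(1 + R). Historical limits therefore presume that R is near one. In *D. immitis*, R exceeds 100 for mouse-reared larvae, possibly because cultured larvae develop poorly. With R = 100, dosing at M stops about 1% of larvae, and even 10M stops only about 9%. Sound runs would fail acceptance without ever showing a midpoint.

For *D. repens* from dogs, R has to be measured, and the doses must reach R × M to reveal it. Run a few age-matched larvae of each origin together for six days with vehicle, M, 10M, 100M and about 300M, dropping any that precipitate.

If dog-larva immotility never reaches half, report the IC50 as above the highest usable dose and set no IC50 interval. Otherwise, centre the reference series on their crossing and derive the limits from repeated dog-larva runs.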